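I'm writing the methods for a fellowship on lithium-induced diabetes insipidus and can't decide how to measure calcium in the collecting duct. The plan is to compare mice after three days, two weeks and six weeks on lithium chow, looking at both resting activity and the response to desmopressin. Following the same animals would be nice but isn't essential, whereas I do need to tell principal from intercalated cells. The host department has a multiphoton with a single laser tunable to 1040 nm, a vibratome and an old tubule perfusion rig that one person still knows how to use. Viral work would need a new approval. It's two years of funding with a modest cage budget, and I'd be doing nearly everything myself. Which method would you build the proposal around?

I'd build it around freshly dissected, split-open cortical collecting ducts loaded with a calcium dye, using separate cohorts at each time point. This established preparation gives you single-cell resolution and controlled desmopressin dosing without viral approval or a breeding colony.

1. Feed 40 mmol lithium chloride per kg of chow, with free access to water and a salt block. Budget for six to eight mice per group with time-matched controls, about 36 to 48 in total, and refine that after a pilot. Measure urine osmolality and serum lithium.
2. Dissect ducts in cold buffer, stick them to poly-L-lysine-coated glass and open them with sharp micropipettes. Allow two or three months to learn this, including practice on lithium-treated kidneys.
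3. Load with 2 to 5 µM Fura-2 AM for about 40 minutes if you can borrow a 340/380 nm widefield system, since ratios let you compare resting levels. Otherwise, use Cal-520 or Fluo-4 on the multiphoton, starting near 800 nm, and compare event rates and relative responses.
4. Record ten minutes of baseline at about 1 Hz and 37 °C, apply 1 to 10 nM desmopressin, and finish with ATP as a positive control.
5. Fix and stain the same cells for AQP2 and V-ATPase. You need both because lithium suppresses AQP2 and increases the proportion of intercalated cells, so AQP2-negative cells could be either type. Treat the mouse as the experimental unit.

Vibratome slices are my fallback if dissection proves too slow, and they offer easier access to the medulla, though loading is uneven and lumens tend to collapse. Perfused tubules are better if flow or water permeability becomes central, but I wouldn't hang a fellowship on one colleague's availability. Intravital GCaMP imaging is worthwhile only if following individual animals becomes essential, as it adds breeding and window surgery and reaches only superficial cortex. Dye loading in vivo is no shortcut, because Rhod-2 AM injected under the capsule barely labels collecting ducts, so you would need micropuncture. Lithium and desmopressin also alter urine flow, which could itself change the ducts' spontaneous calcium activity.

A single pilot recording with matched staining would do a lot to convince reviewers.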